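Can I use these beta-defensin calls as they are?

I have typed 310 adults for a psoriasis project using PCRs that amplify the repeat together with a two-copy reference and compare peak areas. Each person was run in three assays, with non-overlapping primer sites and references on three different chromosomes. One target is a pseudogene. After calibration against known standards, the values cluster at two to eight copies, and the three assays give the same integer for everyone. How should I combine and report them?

**Best answer**

Check the agreement between assays person by person, because that is what supports the accuracy of your calls. Subtracting one assay's integer from another's gives zero throughout your data, so you can combine them and report ordinary copy numbers.

The time to worry is when a paralog ratio test rests on one primer pair. A variant under a primer, particularly in a pseudogene, can stop one copy from amplifying. A person with four copies then sits neatly in the three-copy cluster on every repeat. With only that evidence, you would write "3 detected, 4 not excluded."

Your primer sites do not overlap, so a variant that hid a copy from the pseudogene assay would leave it visible to the other two. You would see a subset of people reading one lower in that assay, and you have no such subset. Your separate references also mean that a fault at one reference could not shift all three results together.

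Finish the analysis in the usual way.

1. Keep each assay on its own calibration, and confirm that the standards passed on every plate.
2. Average the three calibrated, unrounded estimates for each person. Averaging is appropriate because there is no systematic disagreement for it to conceal.
3. Assign the nearest integer, and retain the unrounded mean and spread in your data file.
4. Apply your normal quality criteria. If any samples fail, repeat them and note whether they are mostly high-copy samples, since excluding those would lower the distribution.
5. Head the column "Diploid copy number," and state in the methods that three assays with separate primer sites and references agreed.

You do not need to clone anything, add another assay or attach an undercounting footnote. A three in your table can go into the psoriasis analysis as a three.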